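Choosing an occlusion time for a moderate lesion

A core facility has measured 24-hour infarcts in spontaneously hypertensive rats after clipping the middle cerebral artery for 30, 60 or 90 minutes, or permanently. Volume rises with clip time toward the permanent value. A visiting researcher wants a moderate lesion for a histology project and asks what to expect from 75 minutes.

Most people would interpolate between the neighboring times, and here that is correct. Such curves mislead when extended to late reopening: in this strain, release at six hours can exceed the permanent volume by about half, although release at two to four hours matches it. Reports of that excess conflict, so late schedules need their own pilot. Seventy-five minutes is early and lies between two measured times. Average the 60-minute and 90-minute means, use their spread as a guide to variability, and proceed.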